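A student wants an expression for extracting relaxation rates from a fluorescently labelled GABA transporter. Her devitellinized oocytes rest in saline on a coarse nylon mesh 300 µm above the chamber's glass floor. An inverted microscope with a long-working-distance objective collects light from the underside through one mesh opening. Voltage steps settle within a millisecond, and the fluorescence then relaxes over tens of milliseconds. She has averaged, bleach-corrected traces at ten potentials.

Fluorescence reflects membrane charging followed by protein movement. Membrane facing glass charges in roughly ρCa²/(6h), for saline resistivity ρ, specific capacitance C, patch radius a and gap h. Direct contact leaves nanometre gaps, causing delays of milliseconds and requiring a hydrated polymer cushion. Here the mesh provides 300 µm of saline, so this term is negligible and no coating is needed.

Voltage is therefore constant once the clamp settles. For two states with forward rate α and backward rate β, occupancy obeys dp/dt = α(1 − p) − βp. Fit F(t) = F∞ + A exp(−kt), and read k as α + β.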